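Is your blank really blank? Researchers scoring variants of EZH2, an enzyme that methylates histones, may take knockout cells carrying empty vector as zero. But those cells keep extra methylation, possibly supplied by the related EZH1. Against that inflated baseline, a weakly active variant can score nothing at all.

Imaging users face something similar when they divide a protein's fluorescence by that of dextran in early worm embryos. For unknown reasons, dextran builds up around the division spindle, so the ratio can flatten a real build-up of protein there.

The mechanisms differ, but each reference carries some of the very signal being sought.

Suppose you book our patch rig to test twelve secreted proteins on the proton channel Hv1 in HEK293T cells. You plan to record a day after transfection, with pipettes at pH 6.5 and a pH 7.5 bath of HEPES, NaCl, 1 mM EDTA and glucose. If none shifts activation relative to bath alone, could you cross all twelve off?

"Bath alone" includes a chemically active ingredient, and anything it does becomes your zero. EDTA stands where the empty vector and dextran stood: by itself it shifts activation about −40 mV in these cells. Even albumin, a strong activator, can appear inert on top of chelator, probably because gating is saturated. Any of your twelve could be a false negative, and no change of normalization would recover it.

We ask users to screen without EDTA or EGTA, in 100 mM HEPES, 100 mM NaCl and 10 mM glucose. Include 500 µM albumin as a positive control, and keep chelator in a separate aliquot for measuring masking. Before attributing a hit to binding rather than metal removal, check that it still activates the poorly zinc-binding H140A mutant, and demonstrate association by FRET or single-molecule colocalization.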